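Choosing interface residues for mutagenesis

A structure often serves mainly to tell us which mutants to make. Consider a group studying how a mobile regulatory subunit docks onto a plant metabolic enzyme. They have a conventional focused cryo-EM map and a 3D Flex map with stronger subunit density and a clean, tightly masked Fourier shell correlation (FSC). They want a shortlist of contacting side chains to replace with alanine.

Apparent contacts may be unreliable, because the shared deformation model can correlate background noise that tight masking conceals. First calculate unmasked FSCs to Nyquist from both reconstructions' unfiltered half-maps. A high-frequency plateau or rise unique to 3D Flex suggests overfitting. If one appears, reserve that map for placing the mobile subunit, low-pass filtered to its local resolution and well short of the affected range. Refine the complete model against the conventional map with reference restraints. Where that map lacks side-chain density, choose a surface patch to scan, since individual contacts remain unestablished.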